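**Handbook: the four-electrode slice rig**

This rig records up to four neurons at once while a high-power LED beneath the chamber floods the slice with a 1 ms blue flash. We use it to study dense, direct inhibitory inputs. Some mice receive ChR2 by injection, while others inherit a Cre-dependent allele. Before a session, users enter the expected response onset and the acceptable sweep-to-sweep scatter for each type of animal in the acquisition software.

1. Set a later expected onset for reporter mice, but keep the same scatter limit. Strong flashes should fire weakly expressing axons late yet consistently, so a looser limit would only admit poor recordings.
2. Obtain the onset shift from pilot cells at matched light power, because its size depends on the preparation.
3. Verify the limit using each cell's standard deviation of single-sweep onsets, because the supporting evidence covers only one pathway.
4. Recheck both settings if you dim the LED, since axons near threshold may fire erratically.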